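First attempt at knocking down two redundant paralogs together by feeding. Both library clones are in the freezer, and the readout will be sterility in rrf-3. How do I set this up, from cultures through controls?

I'd start by mixing the two clones 1:1. Streak both on ampicillin and tetracycline, sequence the inserts, and grow them separately overnight at 37°C in LB with 100 µg/ml ampicillin. Match ODs, mix, concentrate about fivefold, and seed NGM containing 1 mM IPTG and 25 µg/ml carbenicillin. Let the lawns induce overnight at room temperature.

Alongside the double, run empty L4440, each clone mixed 1:1 with L4440 so the doses match, and each undiluted. Include a known sterility clone at half strength as your positive control.

Plate synchronized L1s at 20°C, since rrf-3 becomes sterile by itself at 25°C. At L4, single 15 to 20 per condition onto matching plates, then score sterility and brood size over three days, counting dead eggs separately. If they're fertile, keep their progeny on RNAi and score those too. Do three independent runs, looking for a double effect beyond what the two singles predict.

Check the inserts for long stretches of identity with the other paralog, since one clone may hit both. Mixing also halves each dose, which may drop a weak clone below the threshold for any phenotype even in rrf-3, so a negative doesn't exclude redundancy. In that case, put both fragments into one L4440 plasmid, or feed one clone undiluted to a mutant of the other gene.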